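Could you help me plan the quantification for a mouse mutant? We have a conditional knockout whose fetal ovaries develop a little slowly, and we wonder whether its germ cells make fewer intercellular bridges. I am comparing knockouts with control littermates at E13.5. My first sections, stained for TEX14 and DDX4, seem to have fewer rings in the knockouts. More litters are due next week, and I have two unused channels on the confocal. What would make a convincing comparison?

Use one free channel for RacGAP and let it define your bridges. Your embryos are in the window when TEX14 is still loading, from about half of bridges at E12.5 to about 90% by E14.5. A delayed ovary could have a normal number of bridges and still show fewer TEX14 rings.

1. Put a membrane marker in the other channel, and image at steps of 0.5 µm or finer.
2. Blind to genotype and without viewing TEX14, count RacGAP rings or bars linking two germ cells (B). Exclude midbodies and remnants in three dimensions.
3. Next, count how many of these have partial or complete TEX14 (T).
4. Count germ cells in that volume (N), and compare B/N and T/B between genotypes, ovary by ovary.

Lower B/N supports fewer bridges. Normal B/N with lower T/B points to delayed or impaired maturation. Do not restrict B to double-positive rings, or these outcomes become indistinguishable. My percentages are only loose wild-type guides, so measure the fraction in both genotypes.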